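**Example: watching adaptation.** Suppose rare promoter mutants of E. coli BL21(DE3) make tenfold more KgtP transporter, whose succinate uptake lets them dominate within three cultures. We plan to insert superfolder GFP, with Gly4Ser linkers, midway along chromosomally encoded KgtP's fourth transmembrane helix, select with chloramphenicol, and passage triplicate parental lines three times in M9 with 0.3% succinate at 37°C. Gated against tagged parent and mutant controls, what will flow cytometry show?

KgtP is a major facilitator superfamily transporter whose twelve membrane-spanning helices pack together and rock to carry substrate across the inner membrane. Each helix needs a continuous, largely hydrophobic stretch of about twenty residues. Inserting a soluble barrel of roughly 240 residues midway along the fourth helix will disrupt its insertion and packing. Flexible linkers cannot repair that, and although superfolder GFP may still fold and fluoresce, the transporter will almost certainly be inactive.

This removes the selection that we hoped to watch. Promoter mutants win because extra KgtP brings in more succinate. In the tagged lines, the only copy of kgtP is broken, so the same mutation makes tenfold more useless protein and gives no advantage, perhaps even a cost. Chloramphenicol selects for the marker, without requiring working transport.

Flow cytometry will therefore show no sweep into the bright gate over three passages. The cells will remain near the tagged parent's fluorescence and grow poorly on succinate. Any improvement would come by another route, such as increased DctA activity, without a tenfold rise in GFP. The tagged mutant control may look brighter if the fusion escapes degradation, but it too will have lost its growth advantage.

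To watch the adaptation, place GFP with its own ribosome binding site just downstream of intact kgtP. Before passaging, confirm that the tagged promoter mutant is both brighter and faster-growing on succinate than the tagged parent.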